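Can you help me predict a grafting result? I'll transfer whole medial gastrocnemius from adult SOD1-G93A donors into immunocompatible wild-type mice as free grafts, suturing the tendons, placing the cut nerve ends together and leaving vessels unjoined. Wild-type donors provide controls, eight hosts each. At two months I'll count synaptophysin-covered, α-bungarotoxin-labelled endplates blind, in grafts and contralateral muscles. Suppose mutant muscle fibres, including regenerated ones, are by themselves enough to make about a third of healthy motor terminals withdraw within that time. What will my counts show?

The first thing to follow is the mutant muscle. Without joined vessels, most grafted fibres die, and new ones form inside the surviving basal lamina as blood supply returns. These derive mainly from donor satellite cells, so they retain SOD1-G93A, and regenerated fibres are assumed to be harmful too. Host precursors would have to supply much of the graft to erase the effect, which is unlikely in a whole muscle with its own satellite cells. A fibrotic core may reduce the number of endplates available in both groups.

The donor terminals degenerate, and host axons regrow to the old synaptic sites over several weeks. Some sites will remain vacant because of surgery alone, but wild-type grafts measure that loss. Receptor clusters persist for weeks after a terminal leaves, so withdrawal should remain visible as bungarotoxin labelling without synaptophysin.

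Donor terminal Schwann cells could also persist and carry the mutation. However, they face the same ischaemia, and host Schwann cells accompany the incoming axons. Survivors might complicate attributing the loss solely to muscle, but to overturn this prediction they would have to protect terminals strongly, and there is little reason to expect that of mutant glia.

The counts should therefore show roughly a third fewer innervated endplates, proportionally, in mutant grafts than in wild-type grafts. As a rough illustration, control grafts at 80–90% occupancy would correspond to mutant grafts at 55–60%, with more vacant and partly covered endplates. Contralateral muscles should be almost fully innervated in both groups, and the comparison between graft genotypes is the one that measures the effect.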